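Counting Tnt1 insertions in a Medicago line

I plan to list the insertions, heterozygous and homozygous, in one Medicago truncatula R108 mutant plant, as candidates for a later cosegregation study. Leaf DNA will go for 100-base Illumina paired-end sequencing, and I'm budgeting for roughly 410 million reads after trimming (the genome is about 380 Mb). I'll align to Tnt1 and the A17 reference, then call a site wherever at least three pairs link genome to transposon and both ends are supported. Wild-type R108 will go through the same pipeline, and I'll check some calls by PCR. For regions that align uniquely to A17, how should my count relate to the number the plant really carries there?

Let's put the numbers up. We have 41 Gb over 380 Mb, or about 108-fold coverage, which gives a heterozygous insertion 54-fold. With fragments of roughly 300 to 500 bases, we expect dozens of linking pairs at each end, against a threshold of three. Even a fivefold local dip would usually leave enough, so sampling should lose very little.

Could that depth make three pairs too easy to reach? Suppose we have 50 copies of the 5.3 kb element, giving roughly 100,000 Tnt1 fragments. If 1% are chimeric, we scatter about 1,000 false links across 380 Mb. They will almost never cluster within a few hundred bases and support both ends, provided we remove duplicates. Recurrent artefacts from native sequence should also appear in wild type.

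We might also worry about Tnt1's identical terminal repeats, since reads can match either end. But the genomic mate fixes the location, so we only need to keep those multiply matching Tnt1 reads.

In uniquely alignable regions, then, our count should closely match the true number, heterozygotes included, and most PCR checks should confirm the calls. The whole-genome total may be higher because of repeats and R108 sequence missing from A17.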